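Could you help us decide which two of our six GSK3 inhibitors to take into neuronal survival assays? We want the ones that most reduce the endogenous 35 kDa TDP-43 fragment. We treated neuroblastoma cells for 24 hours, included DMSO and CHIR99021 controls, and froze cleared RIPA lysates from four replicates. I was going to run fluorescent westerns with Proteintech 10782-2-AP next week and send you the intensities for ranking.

Switch to Abcam ab57105 before generating those intensities. Despite its overlapping immunogen, 10782-2-AP can detect full-length TDP-43 while missing the basal fragment, so a compound that more than halves the fragment could look inactive.

Labs disagree on this, so first test both antibodies on DMSO lysate, using ab57105 at 1:1,000 overnight at 4°C with an anti-mouse secondary. Proceed once the fragment is bright enough to measure after such a drop. Then rank compounds by background-subtracted, unsaturated fragment/loading control relative to DMSO, and advance the lowest two if fragment/full-length agrees.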